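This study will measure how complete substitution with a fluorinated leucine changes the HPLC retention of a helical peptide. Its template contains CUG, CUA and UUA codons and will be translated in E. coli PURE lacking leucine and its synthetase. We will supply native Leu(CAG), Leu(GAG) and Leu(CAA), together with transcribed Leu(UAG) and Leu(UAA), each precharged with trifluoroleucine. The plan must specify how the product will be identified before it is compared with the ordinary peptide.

The product will be identified by its expected mass, with trifluoroleucine counted at every leucine codon. This mixture of native and transcribed tRNAs is a problem when leucine codons must encode different amino acids. In PURE it shares codons more than five transcripts do, even with hyperaccurate ribosomes. Here, however, every leucine tRNA carries the same residue, so the peptide is identical whichever one reads a given codon. We will keep the planned tRNAs, confirm the full-length mass by MALDI, and report the retention shift against the leucine control.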